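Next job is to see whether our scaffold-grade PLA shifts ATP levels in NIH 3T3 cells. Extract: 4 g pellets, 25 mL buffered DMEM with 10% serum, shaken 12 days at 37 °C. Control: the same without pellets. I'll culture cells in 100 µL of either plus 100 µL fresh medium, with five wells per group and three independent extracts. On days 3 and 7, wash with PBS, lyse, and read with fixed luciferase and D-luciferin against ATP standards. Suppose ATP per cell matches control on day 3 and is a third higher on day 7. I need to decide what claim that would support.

The control medium has had the same 12 days at 37 °C, so serum ageing and glutamine breakdown are shared, and both groups get the same fresh medium. The difference between them is contact with the pellets.

Could something from the PLA be changing the luciferase reaction itself? It would have to reach the lysate in an effective amount. The likely products, lactic acid and short oligomers, are mostly removed with the medium, and a PBS wash should cut the residue by roughly another tenfold to a hundredfold before it meets buffered reagent. Carryover should also be similar on both days, yet day 3 shows no difference. Interference is therefore a poor explanation for a one-third rise appearing only on day 7.

The result is already expressed per cell, so it is not simply a count of more cells. For the statistics, I will average the five wells within each preparation and compare extract with matched control at n = 3, reporting each ratio and the confidence interval. ATP content reflects the balance of production and use, so the claim should be about the amount present.

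Provided the three preparations agree, the data support this statement: a 12-day extract of this PLA, used at 50% by volume, raises ATP per NIH 3T3 cell by about a third after seven days, with no detectable change at three days.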